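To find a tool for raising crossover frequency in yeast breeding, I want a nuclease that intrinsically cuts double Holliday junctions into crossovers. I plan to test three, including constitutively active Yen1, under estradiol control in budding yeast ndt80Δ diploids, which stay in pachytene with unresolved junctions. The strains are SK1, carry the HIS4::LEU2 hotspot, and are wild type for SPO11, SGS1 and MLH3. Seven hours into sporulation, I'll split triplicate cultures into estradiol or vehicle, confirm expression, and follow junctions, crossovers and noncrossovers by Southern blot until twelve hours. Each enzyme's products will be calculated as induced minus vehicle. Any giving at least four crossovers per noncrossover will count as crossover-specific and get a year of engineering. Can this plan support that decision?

Your ratio needs to reflect how the enzyme itself chooses strands. Cutting the two junctions independently should give about one crossover per noncrossover, so four to one would be a real bias, provided nothing else supplies it.

Estradiol should not release the arrest, because NDT80 is deleted, and your vehicle cultures account for leaky expression. But the arrest does more than store junctions. With Sgs1 active, many intermediates become noncrossovers early, and those that accumulate are mostly already designated as crossovers, held by Msh4–Msh5 and associated proteins, with Mlh1–Mlh3 available. Those proteins may expose particular strands to any incoming nuclease, or Mlh3 may contribute cuts itself. An unbiased enzyme could therefore pass your threshold. The vehicle cannot reveal this, because its junctions stay largely uncut.

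The subtraction also assumes that background recombination is the same in both halves. However, Spo11 can keep making breaks during this arrest, so noncrossovers can keep accumulating in the vehicle. Active Yen1 cuts other branched DNA too, and could intercept their precursors. Suppose an enzyme makes ten crossovers and ten noncrossovers while preventing eight background noncrossovers. You would calculate five to one for an enzyme with no preference. Removing junctions could also destabilize synapsis and encourage new breaks, shifting the ratio again. Triplicates and expression checks would catch neither effect.

Deleting MLH3 would remove one contributor while leaving the designated junctions, and stopping new breaks would improve the subtraction while leaving the same substrate. Neither would establish an intrinsic preference.

So the plan can show which enzymes resolve pachytene junctions, but it cannot justify the year of engineering. Base that decision on purified enzymes cutting a defined, protein-free double Holliday junction whose crossover and noncrossover products are distinguishable. Include a conventional resolvase to expose any bias imposed by the substrate, and advance only a candidate that meets your threshold and clearly exceeds that reference.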